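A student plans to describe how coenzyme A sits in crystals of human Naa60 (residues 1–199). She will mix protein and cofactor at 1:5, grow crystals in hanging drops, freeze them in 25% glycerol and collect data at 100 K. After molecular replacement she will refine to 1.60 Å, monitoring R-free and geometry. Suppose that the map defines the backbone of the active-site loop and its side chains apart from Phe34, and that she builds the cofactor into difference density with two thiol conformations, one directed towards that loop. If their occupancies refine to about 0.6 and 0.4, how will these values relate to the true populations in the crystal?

The unmodelled Phe34 side chain could, in principle, supply the density assigned to the loop-facing thiol. However, the defined backbone restricts where its ring can lie. At 1.60 Å, a ring ordered enough to mimic 0.4 of a sulfur should give broad, flat density leading back to the loop, whereas a thiol gives a compact peak about 1.8 Å from its carbon. Ordinary side-chain disorder is the likelier explanation for the missing ring.

Handling could also affect the sulfur. Air in the drop can oxidise thiols, and X-rays can weaken sulfur density, but oxidation extensive enough to create a 40% species should show extra bonded density or disulfide geometry. Glycerol does not react with the thiol under these conditions, and a bound molecule would have a recognisably larger shape. Glycerol and cooling may shift the conformational balance, but the occupancies describe the frozen crystal anyway. The fivefold cofactor excess should keep the site nearly full.

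The values should therefore approximate the true populations in the cooled crystal, with a rough uncertainty of 0.1 because occupancies and B-factors are correlated. They support two substantially populated thiol conformations, with at most a modest preference for one, although the ratio in solution may differ.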